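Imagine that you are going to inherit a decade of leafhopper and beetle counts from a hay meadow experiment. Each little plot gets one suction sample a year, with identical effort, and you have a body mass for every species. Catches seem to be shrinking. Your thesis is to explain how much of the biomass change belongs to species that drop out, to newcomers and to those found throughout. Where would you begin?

Begin with what sampling alone produces. Don't subtract a shuffle between years: with annual totals fixed, it contains the very decline you're measuring. Instead, deal each sample's individuals randomly into two halves. No time separates them, so their lost, gained and shared biomass is your zero-year point. Such halves showed no detectable difference from real replicates in small suction-sampled grassland plots, though only at one site. Now compare years using those same halves, regress each component on years elapsed, and believe the trends that also survive dropping the zero point.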